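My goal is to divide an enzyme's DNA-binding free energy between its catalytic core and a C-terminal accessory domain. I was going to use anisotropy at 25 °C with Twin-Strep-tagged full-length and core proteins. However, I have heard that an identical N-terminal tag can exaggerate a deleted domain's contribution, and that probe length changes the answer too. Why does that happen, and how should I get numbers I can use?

The effect is established in one basic enzyme, but its cause is not. An N-terminal Twin-Strep tag with an enterokinase site weakens the truncation while sparing the full-length protein. It might cover a second binding surface or act through its charge. Without tags, the truncation is weaker only on longer DNA, where the full-length protein binds more tightly. Extra contacts could explain that, but so could DNA sequence or distance to the dye.

You can proceed without settling either mechanism.

1. Prepare both proteins untagged, by one procedure, and remove carried-over nucleic acid. This matters most, because a spurious sixfold difference assigns over 4 kJ/mol to the accessory domain.
2. Titrate against 1 nM labelled duplexes, starting with 20, 40 and 60 bp. Allow for probe depletion in the fit if Kd approaches the probe concentration.
3. At each length, calculate ΔΔG = RT ln[Kd(core)/Kd(full-length)], with RT = 2.48 kJ/mol. This is the net cost of deletion. In the enzyme above there is no cost at 20 bp and roughly 4 kJ/mol at 60 bp, so a single figure may not describe yours.
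4. To qualify tagged measurements, digest half of each batch, verify full tag removal and give the other half a mock digestion. Measure all four on a short and a long duplex. Retain the tagged comparison only if the core-to-full-length ratio agrees within error before and after cleavage on both. Otherwise, take the untagged ratio.
5. For cellular follow-up, fuse both proteins at each terminus separately. If the orientations conflict, neither can be assumed to represent the native enzyme.
6. Measure catalysis as well. That enzyme's truncation is about fivefold slower at DNA-stimulated AMP removal even though it binds short DNA tightly.

Build your energy table from the untagged constants, with a separate row for each duplex length.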